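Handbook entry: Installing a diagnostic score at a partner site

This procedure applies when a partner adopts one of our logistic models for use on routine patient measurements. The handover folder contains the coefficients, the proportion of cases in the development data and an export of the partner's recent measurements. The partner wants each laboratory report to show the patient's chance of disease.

1. Establish local prevalence from confirmed diagnoses in consecutive eligible patients, allowing about 100 for ±10 percentage points. Every reported risk depends on this figure.
2. Accept no substitute calculated from the export. Iterative estimators and confusion-matrix inversion can confuse small site differences with disease frequency, and mean predictions lean towards the development data.
3. Add the local log-odds of disease minus the development log-odds to the intercept, which resets baseline risk.
4. Plot predicted against observed risk in further confirmed patients, because this correction does not always help.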